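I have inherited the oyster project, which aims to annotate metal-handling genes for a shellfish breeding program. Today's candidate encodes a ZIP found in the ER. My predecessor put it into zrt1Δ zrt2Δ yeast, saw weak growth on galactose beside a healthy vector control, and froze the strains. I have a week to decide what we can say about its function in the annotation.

Such plates can arise when a working ZIP releases ER zinc and apparently overloads the cytosol, even in an uptake mutant. Supplementing zinc is tempting, but a sick strain getting sicker would tell me little. I will spot both strains on galactose with and without 20 µM TPEN, a cell-permeable chelator, using less if the control suffers. If the oyster strain itself improves, I can write "consistent with zinc transport into the cytosol," because chelation should not relieve an expression burden. The precedent is thin, so I will also build a transport-dead mutant.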